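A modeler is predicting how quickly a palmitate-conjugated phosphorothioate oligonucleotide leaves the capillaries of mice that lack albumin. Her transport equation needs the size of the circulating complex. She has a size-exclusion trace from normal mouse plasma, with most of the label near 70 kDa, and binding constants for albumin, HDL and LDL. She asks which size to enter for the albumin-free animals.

At equilibrium, each carrier holds bound = free × C/Kd, where C is its binding-site concentration and the probe is at trace levels. With w = C/Kd, total = free × (1 + Σw), so each share is w/(1 + Σw).

The sum must include backbone binders, which her list omits. Histidine-rich glycoprotein, roughly albumin-sized, plausibly weighs a few hundred, against tens for lipoproteins. Deleting albumin therefore leaves most label at 60–80 kDa. She should enter that size provisionally, since a lipoprotein size could be severalfold too large. Evidence is thin, so she should check knockout plasma and test the carrier by depletion and add-back.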